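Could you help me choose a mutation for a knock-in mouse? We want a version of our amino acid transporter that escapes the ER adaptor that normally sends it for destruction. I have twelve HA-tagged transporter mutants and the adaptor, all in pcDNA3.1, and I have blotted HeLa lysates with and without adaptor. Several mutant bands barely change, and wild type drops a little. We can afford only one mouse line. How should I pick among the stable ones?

Each band reflects a balance between synthesis and removal. Your adaptor selects the transporter, but the cell's own ubiquitination and extraction factors must then remove it. The CMV promoter in pcDNA3.1 can probably supply more substrate than those factors can handle, so a sensitive mutant may look stable even with plenty of adaptor bound. Your weak wild-type response is a reason to check this before choosing.

1. Move wild type and the mutants to a weaker promoter, such as SFFV U3, and confirm lower expression in your cells. This change matters most. The adaptor can stay under CMV.

2. Titrate wild type first, starting with 50 to 500 ng per well of a six-well plate and equalizing DNA with empty vector. Keep the lowest level you can quantify reliably, and match the mutants to it.

3. Only then titrate the adaptor. Use a dose that clearly removes wild type without going far beyond it, since an excess can destroy normally resistant mutants.

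4. Express an unrelated HA-tagged protein from the transporter's new vector. Calculate fraction remaining as (transporter with adaptor / transporter without) divided by the same ratio for this control.

5. Compare that fraction across transporter doses for wild type and each finalist. If it falls as expression falls, the higher dose was hiding degradation. Work where it levels off.

6. Run a chase on the finalists, with wild type alongside, to confirm that their turnover differs.

Choose a mutant that survives under conditions where wild type is clearly destroyed. Your CMV constructs remain useful for asking by co-immunoprecipitation whether it still binds.

The evidence for this promoter effect is narrow and qualitative, and saturation is an inference. Step 5 tests whether it matters for your transporter, and you can keep your present plasmids if they pass.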